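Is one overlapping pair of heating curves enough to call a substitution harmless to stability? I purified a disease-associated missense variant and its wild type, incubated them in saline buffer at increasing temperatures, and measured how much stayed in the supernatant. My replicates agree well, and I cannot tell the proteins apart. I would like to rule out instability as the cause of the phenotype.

You cannot rule it out yet. Inside a cell, your protein shares each litre with hundreds of grams of macromolecules. The lack of free space favours association and changes folding pathways, so a defect that matters there may be invisible in saline, however good your replicates are.

Repeat the experiment with a crowded condition beside the dilute one. Mix each protein 1:3 with 40% (w/v) Ficoll 70 to reach 30%, and make parallel tubes with buffer. Wild type must go into Ficoll too, since its curve may also move.

Heat everything together, cool, and dilute to a common low Ficoll level before spinning. Plot the soluble fraction against temperature, taking each combination's cold sample as 100%. Then work out how far the variant's midpoint lies below wild type in each medium, and put a confidence interval on the difference between those gaps. A larger deficit in Ficoll means your first assay missed something.

This advice rests on little direct evidence, so verify any effect using several Ficoll concentrations, dextran and sucrose.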